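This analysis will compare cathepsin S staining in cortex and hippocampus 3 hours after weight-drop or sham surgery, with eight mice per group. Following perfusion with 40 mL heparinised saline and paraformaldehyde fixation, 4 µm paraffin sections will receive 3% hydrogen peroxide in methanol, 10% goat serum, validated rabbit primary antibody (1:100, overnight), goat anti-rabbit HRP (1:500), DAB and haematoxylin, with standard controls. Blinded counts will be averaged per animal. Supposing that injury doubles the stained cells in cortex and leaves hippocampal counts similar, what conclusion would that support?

HRP deposits brown DAB where the primary antibody has bound, so each count represents cells holding enough cathepsin S protein to be seen. Because an impact can cause bleeding, we should consider whether red cell peroxidase or leaked mouse IgG could mimic an increase. Perfusion clears most intravascular blood, the peroxide step quenches activity in cells that remain, and the anti-rabbit secondary should bind little mouse IgG. Any residual signal would also appear in injured sections stained without primary antibody. With those controls clean, blood is not a credible explanation for a doubling.

Provided the difference is clear against the variation among the eight animals per group, we will conclude that weight-drop injury increases the number of cathepsin S-positive cells in the cortex within 3 hours, with no detectable change in the hippocampus at that time. This would support an early, regionally selective rise in detectable cathepsin S protein, consistent with the cortex lying closest to the impact. We will report the fold change and confidence interval for each region.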